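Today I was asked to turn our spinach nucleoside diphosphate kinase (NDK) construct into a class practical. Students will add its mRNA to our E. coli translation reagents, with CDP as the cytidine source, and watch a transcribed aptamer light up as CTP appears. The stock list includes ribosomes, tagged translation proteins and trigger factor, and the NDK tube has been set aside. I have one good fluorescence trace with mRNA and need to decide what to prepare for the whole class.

My worry is that the students' negative controls will glow too, through bacterial NDK carried in the reagents. I won't spend columns on trigger factor, since it can keep that activity however carefully I repurify it, and translation manages without it. I'll exclude it, affinity-purify the remaining proteins twice under stringent conditions, and wash the ribosomes using KCl and Triton X-100. I should budget for poorer expression. Because this behaviour is known from only one lab, I'll try my batch with and without spinach mRNA before making aliquots.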